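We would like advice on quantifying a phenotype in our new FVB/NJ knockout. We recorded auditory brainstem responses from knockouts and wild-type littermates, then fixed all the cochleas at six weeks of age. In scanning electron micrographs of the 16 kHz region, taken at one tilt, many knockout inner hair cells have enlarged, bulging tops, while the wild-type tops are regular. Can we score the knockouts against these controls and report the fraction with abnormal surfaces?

The usual approach is to score against young adult wild types, and it goes wrong when the animals being scored are months older than that reference. Normal FVB/NJ inner hair cell plates can enlarge and form a knob by about four months, which can pass for swelling. Your mice were all fixed at six weeks, when normal plates look regular, and your controls are littermates. Age cannot explain the difference, so go ahead as planned.

1. Code the images so that the scorer does not know the genotype. Keep to the 16 kHz region and your existing tilt, and exclude obscured or torn cells by the same rule in both groups.

2. Use the wild-type littermates to define the normal range of apical area and contour. Fix your criteria before scoring the full set.

3. Record area and the presence of a bulge separately for every assessable cell. Give fused or disarrayed bundles their own score.

4. For each mouse, divide the number of cells with abnormal plates by the number examined, and do likewise for bundles. Compare genotypes with the mouse as the unit of replication, because cells from one ear are not independent.

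5. Plot each fraction against the loss of brainstem response amplitude at 16 kHz, relative to the littermates at the same sound level. Plate shape and hearing need not move together, so retain knockouts that have bulging cells but respond well.

6. Report the fractions with the age, background, cochlear position and numbers of animals and cells.

You need no older reference animals, and no sections to rule out aging. Your existing images can support a claim about abnormal surfaces at six weeks. Imaging the interior would become useful if you later wanted to learn how the plate has been rearranged.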